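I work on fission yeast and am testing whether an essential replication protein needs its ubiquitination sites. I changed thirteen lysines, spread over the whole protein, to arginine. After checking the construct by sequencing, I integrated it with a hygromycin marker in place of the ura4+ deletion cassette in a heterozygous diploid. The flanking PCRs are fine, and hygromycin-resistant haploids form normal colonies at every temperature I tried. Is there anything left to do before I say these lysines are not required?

Yes, confirm that those haploids still encode all thirteen arginines. Your diploid retained a normal gene, and repair from it could restore lysines while leaving the marker and flanks correct. How often this happens is uncertain, so sequence the complete gene from haploids of several independent integrants. Your claim covers only the substitutions you find.

If lysines keep returning, express the full allele from its own promoter on a plasmid in deletion haploids, and resequence it. Fission yeast lacks convenient centromeric vectors and its plasmid copy numbers vary, so include wild type on the same vector.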